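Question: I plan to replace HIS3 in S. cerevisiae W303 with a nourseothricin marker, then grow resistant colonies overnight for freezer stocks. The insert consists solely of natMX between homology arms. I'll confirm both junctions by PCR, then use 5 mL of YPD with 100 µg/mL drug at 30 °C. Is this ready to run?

Best answer: Most people would ask about integration at the wrong locus, but your junction PCRs deal with that.

What I'd look for is anything in the construct that has to stay switched off, since repressed genes often retain some activity. The SAT1-flipper, another nourseothricin marker, carries a recombinase behind a MAL2 promoter that leaks in this yeast. Those strains grow poorly in selective broth, probably because they keep excising the marker, and so are propagated on plates.

That route to marker loss requires a recombinase and target sites flanking the resistance gene. Plain natMX brings neither, so your marker is stable. Grow the selective overnights as written, add glycerol to 15%, and freeze at −80 °C.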